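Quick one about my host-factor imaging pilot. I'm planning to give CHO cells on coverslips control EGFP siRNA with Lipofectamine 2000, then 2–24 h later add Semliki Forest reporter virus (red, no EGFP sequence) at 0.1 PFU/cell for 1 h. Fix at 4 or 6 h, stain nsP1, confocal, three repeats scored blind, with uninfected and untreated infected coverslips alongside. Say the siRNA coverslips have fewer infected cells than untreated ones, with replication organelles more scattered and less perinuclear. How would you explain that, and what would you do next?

Let's start with what the siRNA could silence. Neither the virus nor ordinary CHO cells contain EGFP, so there is no intended target. An off-target effect is possible, but it would need to deplete a relevant protein, usually over a day or more. That is a poor explanation at 2 hours and only a modest contender at 24. Innate sensing is also less likely, since short siRNA duplexes are weak triggers and CHO cells are generally poor interferon producers.

Now let's set lipid beside virus. Roughly a microgram of lipid on 100,000 cells amounts to thousands of complexes or more per cell, against 0.1 infectious unit. Even if only a small fraction enters, the plasma membrane and endosomes carry a substantial cationic lipid load, which can persist for many hours. Semliki Forest virus depends on those same membranes. It enters through acidic endosomes, builds spherules at the plasma membrane, where nsP1 binds anionic lipids, and then moves them inward to perinuclear vacuoles.

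How much disturbance would we need? At most about 10% of cells are expected to be infected, mostly by one infectious unit each, so there is no excess virus to hide reduced entry. Our 4 and 6 hour samples also fall during organelle relocation. A delay of just an hour or two could give both fewer detectable cells and more scattered nsP1, without any specific trafficking block.

Our likeliest explanation is that the transfection itself impairs or delays early infection, so this control is not neutral. Next we would compare untreated cells, Lipofectamine alone, siRNA alone and complexes with a second control sequence, adding 8 and 10 hour samples to see whether the pattern catches up. For the host-factor work, we would use less lipid, wash it off and wait 48–72 hours, or use electroporation or stable knockdown. We would confirm that controls resemble untreated cells before scoring knockdowns against identically treated controls.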